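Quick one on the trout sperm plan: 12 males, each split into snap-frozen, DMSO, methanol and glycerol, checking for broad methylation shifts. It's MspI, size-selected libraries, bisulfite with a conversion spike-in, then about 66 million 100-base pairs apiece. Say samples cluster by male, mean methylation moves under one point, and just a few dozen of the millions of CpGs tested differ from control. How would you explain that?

I'd say that cryopreservation with any of the three agents causes no broad methylation shift relative to snap-freezing. Each male keeps his own pattern, and differences between males outweigh anything the treatments do.

That makes biological sense. Mature sperm have tightly packed DNA, don't replicate it and have little capacity to rewrite methylation, while 5-methylcytosine is chemically stable through freezing. A few dozen hits among millions of CpGs is roughly one in 100,000, which could be residual false positives or small local effects.

MspI libraries do favour CpG-rich DNA and leave long stretches unread. To hide a broad shift, though, freezing would have to alter those stretches while sparing millions of sampled sites in promoters, gene bodies, repeats and intergenic DNA, and there's no good reason for it to follow MspI fragment sizes. Essentially the same fragments are compared within each male, and the spike-in checks conversion. For the question you're asking, the coverage is ample, and you can report methylation as broadly preserved with DMSO, methanol and glycerol.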